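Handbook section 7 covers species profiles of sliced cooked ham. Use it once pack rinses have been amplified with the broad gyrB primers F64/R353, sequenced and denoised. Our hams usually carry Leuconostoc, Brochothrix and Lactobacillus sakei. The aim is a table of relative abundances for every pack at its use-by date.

Keeping only gyrB matches seems rigorous, but it discards most Leuconostoc and Brochothrix reads, which come from the co-amplified paralogue parE. L. sakei loses far fewer and looks too dominant.

1. Assign sequences against both genes together, so that parE reads receive species names.
2. Add each species' gyrB and parE reads, since both came from that organism. Do not halve the sum, because the genes amplify unequally.
3. Divide by all gyrB and parE reads in the sample to obtain proportions.
4. Compare some packs with 16S profiles, because these two genera can remain underrepresented.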